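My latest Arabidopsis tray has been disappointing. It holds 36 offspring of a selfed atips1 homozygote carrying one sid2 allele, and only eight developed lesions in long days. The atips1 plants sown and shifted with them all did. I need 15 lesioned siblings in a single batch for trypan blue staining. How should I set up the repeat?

The usual first move is to turn up the lights, assuming that many plants escaped induction. Your controls show that induction worked. Despite its recessive reputation, sid2 suppresses atips1 lesions when heterozygous, so only a quarter of this family should be affected.

Keep your conditions and genotype the present tray. Lesioned plants should be SID2/SID2, and roughly two thirds of the clean ones should be heterozygous. Then use p = 0.25 in Np − 2√(Np(1−p)) ≥ 15. Raising N = 96 plants is enough, with extra seed to cover germination losses.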